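# Zebrafish egg glycans capped with Galβ1-4Gal can resist bovine testis galactosidase and almond fucosidase

When sequencing glycans with exoglycosidases, you expect bovine testis β1-3,4 galactosidase to remove terminal β1-4 galactose, after α1-3,4 fucosidase treatment if Lewis x is present. A peak that still doesn't shift is usually scored as lacking that galactose. In zebrafish eggs, this reading can mislead you. Glycans assigned a terminal Galβ1-4Gal cap resist the galactosidase, and their Fucα1-3GlcNAc resists the fucosidase. The evidence is an unquantified observation, and the cap's assignment rests mainly on composition and agreement with known zebrafish structures.

The cause isn't established. The cap may be a poor galactosidase substrate that also shields the antenna's fucose, or nearby fucose or too little enzyme may explain the galactosidase resistance. In any of these cases, an unshifted peak cannot establish that terminal β1-4 galactose is absent, even when ordinary controls digest normally.

The resistance is seen in 2-aminopyridine-labeled neutral free glycans from fertilized zebrafish eggs, digested overnight at 37 °C with 5 mU of bovine testis galactosidase or 4 U of almond fucosidase. Whether it extends to other enzymes, higher doses, acidic or protein-bound glycans, or other stages and species isn't established. The usual digests remain right for uncapped Galβ1-4GlcNAc and Lewis x antennae.

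Start by getting each peak's composition by LC-MS and reading your digests alongside it. Look for more hexoses than the core and one galactose per antenna explain, as in Hex7HexNAc3dHex2. Flag such extra hexoses as possible caps, since mass gives composition but not sugar identity, position or linkage.

Before trusting a negative digest, validate both enzymes on an authentic glycan with a Galβ1-4Gal-capped, fucosylated antenna. If you have no standard, test a flagged peak, but don't count its failure to shift as evidence of absence. Run each enzyme at the normal dose and, as a trial, at ten times that dose, beside Galβ1-4GlcNAc and Lewis x controls.

If the standard or flagged peak shifts, count the lost residues by MS, because an uncapped antenna can digest while a capped one stays intact. Adopt those conditions only if the capped antenna is cleaved. Otherwise, score the remaining structures as "resistant, unresolved" and try MS/MS against standards, methylation analysis or NMR. Report terminal β1-4 galactose or α1-3 fucose as absent only when a digest validated on the cap, or an independent structural method, supports that call.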